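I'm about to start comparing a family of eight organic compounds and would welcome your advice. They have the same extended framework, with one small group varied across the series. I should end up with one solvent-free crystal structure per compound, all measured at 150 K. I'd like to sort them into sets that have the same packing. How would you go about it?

Packing matches are produced by generating neighbours from your coordinates and comparing their relative positions. XPac seeks shared repeating arrangements, so alternate molecules can register as 3-D similarity while those between them differ. Mercury takes a cluster, normally of 15, which for very anisotropic molecules can lie wholly in one double layer. Either output alone could put different packings in one set.

I would run each pair through XPac's defaults using equivalent framework atoms, then inspect for skipped molecules. Follow with a 20-molecule Mercury overlay, with molecular differences allowed and tolerances of 20% in distance and 20° in angle. Turn it until you can see the layers, and increase to 30 if it hasn't left the double layer. Look closely at marginal cases.

This is feasible for chalcones, but we can't assume those sizes will suit every framework, so sort by what you see. Group two crystals when XPac's 3-D match covers all molecules and a full overlay agrees past a double layer. Keep clearly different packings apart, noting any layer or subset they share.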